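Malaria parasites engineered to lose a transport protein when a drug is withdrawn can grow well on that drug yet already transport poorly, possibly because expression is incomplete. Comparing cultures with and without the drug then makes the protein seem unimportant.

Fluorescent tension sensors report pulling by glowing longer after each light pulse. A control missing one anchor should feel no pull, yet it can outlast the full sensor, perhaps because its shape changes. Subtraction then gives negative tension. In both cases, the reference already leans toward the effect sought.

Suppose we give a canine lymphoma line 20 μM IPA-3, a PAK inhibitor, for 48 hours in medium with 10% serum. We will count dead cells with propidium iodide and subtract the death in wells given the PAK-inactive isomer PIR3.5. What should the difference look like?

Here too, zero is defined by an intervention, and whatever that does gets deducted. PIR3.5 corresponds to the drug-fed parasites and the shortened sensor. If it kills, the difference will be too small or negative, and IPA-3 may seem protective. For dog cells, this is only a suspicion.

In human HL-60 cells, however, PIR3.5 can be far deadlier than IPA-3, so every line needs its own validation. Compare both compounds with vehicle at 5, 10 and 20 μM. Fix the density and check uptake through IPA-3's own fluorescence, since equal doses need not give equal exposure. If PIR3.5 kills substantially, neither subtract it nor call IPA-3 off-target. Use an unrelated PAK inhibitor and genetic depletion.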